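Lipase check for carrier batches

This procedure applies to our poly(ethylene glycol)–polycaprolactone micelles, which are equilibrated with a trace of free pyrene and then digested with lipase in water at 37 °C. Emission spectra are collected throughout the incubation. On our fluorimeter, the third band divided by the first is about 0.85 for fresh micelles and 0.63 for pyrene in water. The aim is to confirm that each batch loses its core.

A rise on degradation is expected when pyrene starts in water-like surroundings, as in end-labelled poly(ester amide) particles. Here free pyrene starts well above the water value, so the conventional interpretation holds.

1. Record I_III/I_I before adding lipase, to fix the intact level.
2. Follow it at constant temperature, because temperature affects the ratio.
3. Read a decline towards 0.63 as core loss, since released pyrene enters water.
4. Confirm that a lipase-free sample stays steady, to attribute the decline to the enzyme.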